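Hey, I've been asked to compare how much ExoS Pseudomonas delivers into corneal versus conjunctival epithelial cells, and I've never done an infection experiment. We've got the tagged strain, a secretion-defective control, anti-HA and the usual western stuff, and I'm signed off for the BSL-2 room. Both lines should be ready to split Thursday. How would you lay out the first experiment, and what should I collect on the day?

I'd make the first run a small pilot, blotting ExoS from a gentle lysate that leaves the bacteria intact. On Thursday, seed six-well plates to reach about 90% confluence on infection day. For each line, allow duplicate wells for uninfected, secretion-defective and tagged strain at two and three hours, plus a spare for counting. Seed chamber slides too, because lines that bind Pseudomonas equally can internalize very different numbers, and ExoS secreted from inside also reaches your lysate.

Start overnight cultures the evening before. In the morning, dilute 1:100 in LB and grow to an OD600 of about 0.5, roughly 3 to 5 × 10^8 bacteria per ml. Wash both lines into the same serum-free, antibiotic-free medium, count the spares and infect at 20 bacteria per cell. Plate dilutions of the inoculum to check the dose.

At harvest, photograph the wells and save the medium for an LDH assay. Wash gently, because ExoS rounds and loosens cells, and shorten the infection next time if they lift. Lyse for ten minutes on ice in 150 µl of 0.1% Triton X-100 in PBS with protease inhibitors, then spin at 16,000 g for 15 minutes. Freeze supernatant and pellet separately, along with some of each bacterial culture to confirm expression.

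Infect the slides identically, adding a time point before rounding. Stain with anti-Pseudomonas before permeabilizing, then in a second color afterward. Bacteria with only the second color are internal. Count both kinds in about 150 cells per condition.

Run both lines on one gel, normalizing HA to total protein. The secretion-defective supernatant should be nearly blank, and a bacterial marker such as RpoA should stay in the pellet. If ExoS tracks internal counts, the difference may reflect uptake rather than surface injection. Then repeat your best time point on three separate days.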